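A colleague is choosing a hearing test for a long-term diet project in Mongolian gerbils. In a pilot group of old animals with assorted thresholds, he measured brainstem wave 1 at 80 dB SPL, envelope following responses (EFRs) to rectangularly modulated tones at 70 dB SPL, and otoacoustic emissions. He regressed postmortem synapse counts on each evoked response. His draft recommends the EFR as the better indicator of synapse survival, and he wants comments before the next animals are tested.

Both signals arise from neurons firing in synchrony, driven through the synapses he wants to count, and what they reveal depends on the stimulus. Loud tones draw in distant parts of the cochlea, and fiber loss may affect responses to softer tones more, though the explanation remains open.

In mice with diffuse age-related loss, wave 1 at 60 dB SPL is a better predictor than either wave 1 at 80 or its growth slope, and it performs about as well as the best EFR. His recommendation may therefore reflect the level he picked.

This has not been established for gerbils, so he should check it directly:

1. Record the next animals at 60, 70 and 80 dB SPL, using extra sweeps where the smallest response is hard to see.
2. Fit fresh gerbil regressions of counts on amplitude, one per level, at matching frequencies. Include emission threshold in the EFR model so that it also competes fairly.
3. Compare root-mean-square errors by repeated ten-fold cross-validation, splitting by gerbil and picking the level from training data only.

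If wave 1 draws level, and both beat models using only the mean or the emissions, he can choose on convenience.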